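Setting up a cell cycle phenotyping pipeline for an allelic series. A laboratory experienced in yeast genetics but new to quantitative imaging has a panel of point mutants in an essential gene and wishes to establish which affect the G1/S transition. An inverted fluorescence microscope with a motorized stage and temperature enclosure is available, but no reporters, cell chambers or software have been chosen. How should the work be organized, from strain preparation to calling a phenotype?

Build the pipeline around movies of newborn daughters, asking whether mutants spend more or less time in G1 than wild-type cells born equally large. Moderately slow growth barely changes this time but reduces size at Start, so scoring size can mimic early Start or hide a delay.

First make one parent carrying Whi5-mNeonGreen, whose nuclear exit marks Start, and Myo1-mScarlet-I, which marks budding and cytokinesis. Confirm normal size and growth, then introduce each allele at the native locus, keeping two sequenced isolates.

Keep cultures in log phase overnight in low-fluorescence synthetic medium. Agarose pads suffice for three or four generations; commercial microfluidic plates are better for longer movies. Image at 60x every 3 minutes for 6 to 8 hours at 30°C, using autofocus and prewarming the enclosure for two hours to limit drift. Grow temperature-sensitive alleles at 25°C and shift them alongside wild type.

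Pilot with wild type, cln3 deletion (delayed Start) and whi5 deletion (early Start), reducing illumination until it no longer slows growth. Include wild type on carbon sources spanning your mutants' growth rates to check that its curves of G1 duration against birth size coincide. Micro-Manager can handle acquisition, and Cell-ACDC with YeaZ handles segmentation and tracking. Analyze this pilot completely before filming the panel.

Collect about 50 daughters per allele on each of three days, always including wild type. Call a phenotype when G1 duration adjusted for birth size, or the delay from Whi5 exit to budding, shifts consistently across days and isolates by more than wild-type replicates differ. Record growth rate, volume gain, budded duration and arrests too, since these help distinguish a specific G1/S defect from general sickness. Delays remain ambiguous in alleles taking much over two hours to double.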